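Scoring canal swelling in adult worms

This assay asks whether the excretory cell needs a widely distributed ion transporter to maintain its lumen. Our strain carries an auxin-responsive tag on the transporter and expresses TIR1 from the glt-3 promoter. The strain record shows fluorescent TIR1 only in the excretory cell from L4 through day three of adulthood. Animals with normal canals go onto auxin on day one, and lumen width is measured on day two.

1. Match the treatment window to the expression record. Both glt-3 and pgp-12 are active in other embryonic tissues, so hatching phenotypes need confirmation with a cleaner driver, such as T28H11.8. This treatment falls entirely within verified adult stages, so keep the existing strain.
2. Run untreated siblings and auxin-treated, TIR1-only animals, to control for the tag and the compound.
3. Confirm transporter loss and measure widths blind, to avoid biased scoring.
4. Interpret swelling specific to depleted animals as a requirement in the adult excretory cell, since embryonic expression ended before treatment.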